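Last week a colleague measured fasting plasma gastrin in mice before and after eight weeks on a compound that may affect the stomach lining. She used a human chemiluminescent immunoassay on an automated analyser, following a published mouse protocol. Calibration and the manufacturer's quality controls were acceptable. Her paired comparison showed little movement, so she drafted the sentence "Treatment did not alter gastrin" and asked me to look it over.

That sentence should wait, because nothing here shows that the analyser can see a rise in mouse gastrin. Human calibrators cannot establish this, and pairing cannot rescue a signal that is mostly background. The evidence for such failures is thin and concerns an ELISA, but this instrument also depends on antibody recognition.

She should run plasma from about four mice with established hypergastrinaemia and four matched normal mice, collected like her samples. She should add spike recovery and dilute the high plasma into the normal range to see whether modest differences register. Those checks alone are insufficient, since a cross-reacting substance can also dilute linearly.

The deciding figure is exp(mean ln positive − mean ln normal), with a Welch interval calculated on the logs. If the controls separate by roughly the expected amount, she can report her paired comparison on the log scale. If separation is missing or badly compressed, the run is uninformative, and unthawed aliquots should go to a radioimmunoassay validated in mice.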